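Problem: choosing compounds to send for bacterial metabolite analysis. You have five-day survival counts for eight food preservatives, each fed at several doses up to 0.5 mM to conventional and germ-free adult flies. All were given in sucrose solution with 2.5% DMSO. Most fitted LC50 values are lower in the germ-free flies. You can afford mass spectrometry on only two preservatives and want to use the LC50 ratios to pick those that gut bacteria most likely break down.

The germ-free flies drank 2.5% DMSO with every preservative. That much solvent can kill germ-free adults in a few days even when conventional flies look healthy. The extra deaths pull down the germ-free LC50, so a compound that bacteria never touch can appear to be detoxified. Hold off on ranking. Comparing vehicle with solvent-free sucrose can confirm the fault, but it cannot restore the curves, because the two stresses need not combine in any simple way.

Repeat the assay as follows.

1. Reduce DMSO to 0.25% or less at every dose in every group. Include new conventional flies so that both halves of each ratio share a solvent level.

2. Divide each final dose by the solvent volume fraction to get its stock concentration. At 0.25%, a 0.5 mM dose takes a 200 mM stock, added at 250 µL per 100 mL.

3. Inspect the strongest stocks before filter sterilization, since the filter removes undissolved compound. If solids remain, drop the top dose, disperse the compound directly in the food or validate another vehicle. Use more DMSO only after testing that amount in germ-free flies.

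4. Try the vehicle against plain sucrose in germ-free flies for all five days. The 0.25% figure rests on a single strain and is not proven harmless. Count males and females separately throughout, as their lethal concentrations can differ about twofold in either direction.

5. Run vehicle and solvent-free controls for each microbial condition. This includes any flies you recolonize to confirm a hit, because returning bacteria may not restore tolerance.

6. Read the controls first. If any vehicle group dies faster than its solvent-free partner, cut the solvent again and repeat.

7. Fit each curve relative to its own condition's vehicle, and calculate the conventional to germ-free LC50 ratios with confidence intervals.

Choose your two compounds from those whose ratios remain clearly above one. Mass spectrometry can then test whether breakdown explains the protection.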